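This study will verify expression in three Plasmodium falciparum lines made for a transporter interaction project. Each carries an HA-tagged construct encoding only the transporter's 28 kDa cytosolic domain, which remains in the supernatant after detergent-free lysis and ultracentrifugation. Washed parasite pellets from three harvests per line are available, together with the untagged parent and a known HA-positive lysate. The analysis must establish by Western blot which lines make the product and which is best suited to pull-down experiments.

**Choice of preparation.** Very hydrophobic, multipass proteins can become undetectable after warming in Laemmli buffer, even at 37°C, probably because they aggregate. Evidence on how often this happens is sparse, but such targets merit a room-temperature aliquot on the first blot. The present construct contains no membrane-spanning region, and its product is soluble. That concern does not apply, so samples will be heated as usual, without a temperature comparison.

**Procedure.**

1. Pellets will be matched for parasite stage and number and resuspended in equal volumes with protease inhibitors.
2. Each suspension will receive one volume of 2× reducing Laemmli buffer, be heated at 95°C for five minutes, and be spun briefly.
3. Equal parasite equivalents will be separated on a 12% gel, with the parent and the HA-positive lysate on every gel.
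4. After transfer, the membrane will be stained for total protein and imaged.
5. The membrane will be blocked, probed with anti-HA and a secondary antibody, and imaged at several exposures.

**Interpretation.** A line will be scored positive if it shows a band near 28 kDa, plus the mass of the tag, that is absent from the parent. Unsaturated band intensities will be corrected for background and divided by the total protein signal in the same lane. Lines will be compared within each blot, and the one giving a strong, intact product most consistently across harvests will go forward to pull-downs.

**Negative results.** A blot on which the positive control fails will be repeated after the antibodies and transfer have been checked. If the controls work and a line remains blank at long exposure, it will be reported as having no detectable product. Follow-up will then proceed directly to checks of the construct and its transcript.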